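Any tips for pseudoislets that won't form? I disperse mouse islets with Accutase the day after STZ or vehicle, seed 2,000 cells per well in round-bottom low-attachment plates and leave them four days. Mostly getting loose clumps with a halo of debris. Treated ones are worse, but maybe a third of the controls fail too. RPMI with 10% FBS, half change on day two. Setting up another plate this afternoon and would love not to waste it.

With controls failing too, my best bet is harsh dispersal, with STZ adding dying cells. Today, limit Accutase to about 5 to 10 minutes at 37 °C, triturate gently and stop while a few small clusters remain. Quench, add DNase I if it's stringy, and wash away debris.

Count with trypan blue and seed 2,000 live cells per well, remixing often. Control viability below about 85% points to dispersal or poor starting islets. Spin the plate at 200 g for 3 minutes and fill the outer wells with PBS.

Skip the day-two change, which can break up young aggregates, or just top up. Give loose clumps until day six. If only treated wells still fail, lower the STZ dose next time, or form the pseudoislets first and treat afterwards. For overnight treatment of intact islets, titrate from 0.5 to 1 mM, since around 1.5 mM can kill non-beta cells too, leaving almost nothing to aggregate.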